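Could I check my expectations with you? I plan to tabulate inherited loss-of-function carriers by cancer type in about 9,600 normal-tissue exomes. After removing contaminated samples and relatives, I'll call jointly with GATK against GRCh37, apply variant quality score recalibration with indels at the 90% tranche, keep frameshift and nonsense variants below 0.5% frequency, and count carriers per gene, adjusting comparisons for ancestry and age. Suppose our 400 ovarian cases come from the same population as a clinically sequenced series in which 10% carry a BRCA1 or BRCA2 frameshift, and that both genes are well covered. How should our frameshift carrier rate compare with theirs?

With the same underlying population, 400 cases should include about 40 frameshift carriers. Good coverage means that most of these variants should reach the raw call set, so the question is what the later filters remove.

The main concern is the 90% indel tranche. This sets the score threshold so that 90% of the accessible truth-set indels are retained, deliberately sacrificing the other 10%. It is a sensitivity target, and does not mean 90% confidence in each call. Truth-set indels are largely common, well-characterised variants, whereas pathogenic frameshifts are rare, often singletons, and sometimes lie in short repeats. They can score worse, so their loss may well exceed 10%. Clinical sequencing, with review and confirmation of candidate variants, would retain most of them.

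The filter also acts on whole sites. If a recurrent allele such as BRCA1 185delAG or 5382insC fails, all its carriers disappear together. Adjusting for ancestry and age cannot restore them.

The frequency cutoff is a smaller concern. An allele frequency of 0.5% corresponds to about 96 heterozygous carriers among 9,600 people, which a single founder allele is unlikely to reach unless the cohort is heavily enriched for that ancestry.

The measured rate should therefore fall below the clinical 10%. Losing a tenth would give about 9%, or 36 carriers, while losing a quarter to a half would give 5 to 7.5%. These figures are rough illustrations, since the actual loss depends on which sites fail. A small shortfall could be hidden by sampling variation, but the bias is downward and would be technical in origin. Before tabulating, the indel tranche should be relaxed to about 99%, or replaced with suitable hard filters plus genotype quality and allele balance checks. Reviewing the reads for every BRCA1 and BRCA2 frameshift rejected at 90% will show directly how many carriers were being lost.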